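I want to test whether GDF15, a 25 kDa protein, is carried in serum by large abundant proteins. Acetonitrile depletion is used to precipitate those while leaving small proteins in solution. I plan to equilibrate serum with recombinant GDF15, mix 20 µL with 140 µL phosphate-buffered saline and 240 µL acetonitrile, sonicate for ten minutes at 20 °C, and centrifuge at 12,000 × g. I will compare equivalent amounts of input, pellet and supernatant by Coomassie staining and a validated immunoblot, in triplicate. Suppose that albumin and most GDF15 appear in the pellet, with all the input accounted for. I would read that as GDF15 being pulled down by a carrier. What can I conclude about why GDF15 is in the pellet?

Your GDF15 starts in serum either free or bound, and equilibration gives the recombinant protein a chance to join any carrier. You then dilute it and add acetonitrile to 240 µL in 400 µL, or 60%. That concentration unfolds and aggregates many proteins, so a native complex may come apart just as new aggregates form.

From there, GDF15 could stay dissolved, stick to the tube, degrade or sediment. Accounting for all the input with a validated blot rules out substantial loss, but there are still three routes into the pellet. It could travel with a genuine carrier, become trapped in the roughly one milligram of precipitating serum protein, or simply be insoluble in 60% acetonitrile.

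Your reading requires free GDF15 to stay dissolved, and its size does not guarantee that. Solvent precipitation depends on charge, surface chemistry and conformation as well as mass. Those properties respond to the surrounding ions and pH, which sends me back to your dilution step. Seven eighths of the aqueous portion is phosphate-buffered saline. It is a natural choice for keeping a complex intact, but you need to know whether the method still spares small proteins once that salt meets the acetonitrile.

Charge screening gives a reason for suspicion, although theory stops short of telling you where GDF15 will precipitate. The rest comes from a limited set of experimental results. Added salt or phosphate tends to lower the solvent percentage at which small serum proteins fall out, so that at 60% they join albumin in the pellet. With plain water they mostly remain dissolved. This is a rough pattern for small proteins as a group, so your own blot should confirm it for GDF15.

Prepare matched tubes containing 20 µL of spiked serum and 140 µL of either water or saline, then add 240 µL of acetonitrile and process them identically. I expect albumin to sediment in both, with GDF15 largely soluble only in the water tube.

For now, read your pellet as a probable effect of the saline diluent on solubility. It does not show that GDF15 was carried by anything.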